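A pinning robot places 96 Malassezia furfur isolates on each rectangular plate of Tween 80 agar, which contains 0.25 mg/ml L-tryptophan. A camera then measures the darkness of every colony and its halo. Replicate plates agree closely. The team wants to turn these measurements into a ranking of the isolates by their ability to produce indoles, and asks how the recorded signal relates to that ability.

The decisive step is to replace the agar, for a reason that follows from how the signal arises. As a rough model:

Darkness = background + biomass × capacity × fraction of capacity expressed on this medium.

Ranking by capacity requires that last factor to be similar across isolates. However, it depends on the strain and on carbon, inorganic sulfur and nitrogen supply. On Tween 80 agar at up to 0.5 mg/ml tryptophan, it can be small for one capable isolate and large for another. Replication reproduces this bias. Missing sulfur is a plausible but unproven cause.

1. To encourage expression, pin onto minimal medium containing, per litre, 15 g glucose, 1 g KH2PO4, 0.5 g KCl, 0.5 g MgSO4, 4 ml Tween 60, 1 ml Tween 20, 4 g ox bile and 20 g agar. Omit peptone and ammonium.
2. To remove background, image uninoculated plates and each isolate without tryptophan.
3. To keep darkness informative, use 0, 0.1, 0.25 and 0.5 mg/ml tryptophan at 30 °C. Image colonies and halos on days 4 and 8, and rank before colour saturates.
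4. To expose remaining medium effects, repin pale isolates on peptone-free mDixon for about ten days. Per litre, it contains 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar.
5. To remove the biomass term, follow shortlisted isolates in broth for a week and calculate blank-corrected supernatant OD400 divided by culture OD600.
6. To connect colour with indoles, run LC-MS with and without tryptophan. Accept a low producer only if it grows comparably, stays pale on both bases and is low in the relevant compounds.

Evidence on these media is limited and neither is proven better, so record how often step 4 changes your calls.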